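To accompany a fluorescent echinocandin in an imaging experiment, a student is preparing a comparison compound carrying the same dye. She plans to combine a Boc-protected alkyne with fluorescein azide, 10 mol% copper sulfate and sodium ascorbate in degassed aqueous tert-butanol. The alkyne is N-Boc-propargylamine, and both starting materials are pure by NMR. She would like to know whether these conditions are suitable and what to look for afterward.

Run the reaction as planned, without an added ligand. The reason follows from accounting for the copper.

Product forms only through catalytically available metal, so available copper equals total copper minus trapped copper. At 10 mol% loading, there are ten substrate molecules per metal ion. If just one in ten holds a copper ion in an inactive form, none remains. This probably explains why metal-binding peptides such as caspofungin can fail even after Boc protection, which leaves their clustered hydroxyls and amides intact. They warrant 2,2′-bipyridine from the beginning, although the evidence is slight and varies among laboratories.

N-Boc-propargylamine has only a single carbamate besides its alkyne, and offers no comparable binding pocket. The echinocandin never enters this flask. The trapping term is therefore negligible, and ordinary catalytic copper should suffice.

Stir at room temperature and verify this by LC-MS after two hours. Because cycloaddition loses no atoms, the product's neutral mass equals the sum of the reactant masses, and its peak should absorb like fluorescein. Purify once that is seen. If conversion is poor, check the ascorbate and oxygen exclusion first.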